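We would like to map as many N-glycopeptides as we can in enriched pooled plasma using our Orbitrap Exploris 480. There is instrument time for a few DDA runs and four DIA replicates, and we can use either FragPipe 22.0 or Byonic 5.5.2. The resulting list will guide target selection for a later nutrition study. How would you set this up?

Most people would begin with FragPipe's default glyco-N-DIA library. On Astral plasma data, building it sheds nearly half of the glycopeptide identifications, and direct Byonic searching finds about twice as many matches. The loss occurs in software, so expect it on your Exploris too, although its size and the direct search's gain are unmeasured there.

Check by collapsing your DDA results and library to unique peptide-glycan pairs at one confidence threshold. The difference tells you how much is lost, without telling you why.

For DIA, start from 3 Th windows over m/z 955–1655 at 30% normalized collision energy. Your instrument scans more slowly, so split that range across injections if a cycle samples peaks too sparsely. Search the files in Byonic against plasma proteins, taking up to two precursors per scan from MS1, with 10 ppm precursor and 20 ppm fragment limits. Retain hits passing a 1% peptide false discovery rate in at least two of four replicates. Choose your targets from that list after checking their Y ions and monoisotopic peaks.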